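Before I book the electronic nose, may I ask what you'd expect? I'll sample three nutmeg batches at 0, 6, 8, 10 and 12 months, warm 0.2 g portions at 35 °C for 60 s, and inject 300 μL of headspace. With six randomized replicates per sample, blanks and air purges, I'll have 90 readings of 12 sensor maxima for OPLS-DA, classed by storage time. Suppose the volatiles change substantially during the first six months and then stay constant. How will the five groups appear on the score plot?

I'll start with the volatiles in the nutmeg, where storage can remove light terpenes such as sabinene and the pinenes and oxidize others. Warming for 60 s at 35 °C releases only part of what remains, favouring those light compounds and leaving most myristicin behind. Could that hide the change? It would have to be confined almost entirely to heavy constituents, which seems unlikely when the most volatile ones are the easiest to lose. With consistent grinding and timing, incomplete equilibration and syringe losses should affect all groups similarly.

Next the vapour reaches the sensors, and each response becomes one maximum. That discards detail, but cannot create differences between identical headspaces. Sensor drift could, if each age were measured in its own session months apart, because blanks and randomization within a session don't correct changing sensitivity. Drift would only need to exceed the batch and replicate scatter, which is plausible over months. I'd therefore keep the timed samples sealed and frozen and randomize them all within one booking, or use a stable reference at every session.

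Finally the numbers enter OPLS-DA, which searches for separation according to the labels. With far more variables than readings, it can draw convincing clusters from noise. Here there are only 12, probably strongly correlated, for 90 readings, so it has little freedom to separate four equivalent groups. The six replicates do share a sample, so quirks of individual samples could give small offsets, which I'd check by holding out whole batches.

I expect the month 0 readings to sit clearly apart along the first predictive component, with months 6, 8, 10 and 12 overlapping in one cloud, perhaps with batch subclusters but no reliable time order. Cross-validation should recognize fresh nutmeg well and assign the four later ages at about chance among themselves.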